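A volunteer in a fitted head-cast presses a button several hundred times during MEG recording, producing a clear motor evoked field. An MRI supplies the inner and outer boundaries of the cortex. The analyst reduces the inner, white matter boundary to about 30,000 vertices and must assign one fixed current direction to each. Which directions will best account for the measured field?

A dipole of strength q and unit direction u produces the field qLu, where L is its three-column lead field. Rotating u through θ changes it by a vector of length 2 sin(θ/2), so small rotations disappear into noise. Even clean recordings need roughly 15°.

Full-resolution or patch-averaged white normals supply only about 10°, so no gain is expected.

Current follows columns spanning the cortex, which suggests joining each white vertex w to its corresponding pial vertex p: u = (p − w)/‖p − w‖. This supplies about 25°, enough to improve fit. Preserve the pairing during decimation, recompute Lu, and compare free energies, since empirical support remains limited.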